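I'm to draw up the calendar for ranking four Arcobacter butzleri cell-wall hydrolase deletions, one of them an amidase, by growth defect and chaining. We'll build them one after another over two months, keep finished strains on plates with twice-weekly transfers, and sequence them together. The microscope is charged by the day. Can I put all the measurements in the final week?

A shared measuring day looks fair, but the strains would reach it with unequal histories. The first would have had well over a dozen transfers and the last hardly any. If damaged cells improve with continued culture, a ranking made at the end partly records the order of construction.

I have a reason to take that seriously. The Campylobacter jejuni amidase mutant can recover much of its growth and separation within about five passages, while its genome shows no suppressor. That is unexplained and rests on one species, so Arcobacter may differ. But if we build our amidase mutant first and it does the same, I could rank the most important enzyme last, and the sequencing would give no warning.

So each strain gets a calendar entry on the day it appears. I'll freeze several independent isolates, tiny and tacky ones included, log the construction passages, and note growth and morphology. Each mutant and the parent then need at least five passages, with intermediates frozen, so I must allow nearly three extra weeks after the last construction.

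The main imaging can still share one week, using early and late stocks revived with minimal regrowth. I'll score growth and chaining separately, watching for loss of the longest chains. Wherever the stocks disagree, I'll report both, and the ranking will come from the earliest.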